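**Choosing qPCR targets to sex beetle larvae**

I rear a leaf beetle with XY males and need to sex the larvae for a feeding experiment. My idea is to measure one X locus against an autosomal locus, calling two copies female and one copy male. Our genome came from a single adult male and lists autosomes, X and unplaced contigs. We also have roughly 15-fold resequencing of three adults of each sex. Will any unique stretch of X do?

**Best answer**

Read depth is proportional to copy number, so your adults can show how many copies of each stretch the sexes really carry. That matters because your reference beetle had a Y, although none is listed. Megabases of it could be sitting inside the X or an autosome. A target there would be absent from females, while the X as a whole still looked normal.

1. Map the reads and divide each adult's depth by its own autosomal depth.

2. Plot depth by sex in windows along every chromosome, widening them until autosomal ratios are steady. Average each unplaced contig, skipping those with very few sites. **Keep positions with zero coverage**, since demanding reads in both sexes deletes the evidence.

3. Compute S = 1 − (mean female depth / mean male depth).

4. Start by calling S below −0.5 X-specific, −0.5 to 0.5 autosomal or pseudoautosomal, and above about 0.7 candidate Y. Above 0.95 is strong evidence. Adjust these limits to your histogram's peaks and to any known Y sequence, leaving intermediate windows unassigned.

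5. Check that each candidate is covered in every male and much less in every female. Mismapped repeats can give females some reads. Any expression should be confined to males. Confirm by PCR on sexed adults, where only males should give the product.

6. Set those blocks aside. Choose your target within a long run near S = −1, and your reference from an autosomal run near zero. Females should then come up one normalised cycle earlier.

Validate the finished assay on adults too, because primers can amplify related X and Y copies. The 0.7 cutoff can also miss roughly a quarter to a third of Y fragments, and young, barely diverged sex chromosomes may score near zero. How often assemblies misplace Y is poorly known, so let your own plots decide.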